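To remove one methyl mark from an RNA, researchers send an eraser enzyme there with a guide. Some editors act far from their guides, but one using a trimmed enzyme needs its guide across the mark, possibly because it binds RNA poorly. Spacing rules, like other inherited rules, carry the capabilities of the system that produced them.

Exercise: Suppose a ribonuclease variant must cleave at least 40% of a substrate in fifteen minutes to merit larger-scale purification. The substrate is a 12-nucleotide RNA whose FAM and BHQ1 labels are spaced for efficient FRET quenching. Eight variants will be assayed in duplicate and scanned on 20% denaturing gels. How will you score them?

Solution: A design rule is available, but it presumes capabilities that the assay may not preserve. Label spacing predicts darkness only with a working quencher, much as guide spacing predicts editing only with sufficient reach. Overstate the darkness, and you overcount uncut RNA and reject adequate variants.

Unlike the editor, this probe probably changes chemically during measurement, so testing it beforehand won't help. BHQ1 can lose most quenching within the gel, leaving intact probe over half as bright as product.

Because the size may vary, put equimolar uncut and completely cut standards on each gel. Scan unstained, and take their cut-to-uncut intensity ratio as f. With product signal P and substrate signal S, accept variants whose P/(P + f × S) reaches 0.40.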